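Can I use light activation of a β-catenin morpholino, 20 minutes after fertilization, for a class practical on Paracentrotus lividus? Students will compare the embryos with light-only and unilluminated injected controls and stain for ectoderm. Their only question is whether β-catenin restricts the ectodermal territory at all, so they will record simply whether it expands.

Activating after fertilization has a flaw when people read unchanged expression as independence: skeletogenic transcripts stay near control levels, although a block before fertilization removes them. Your students are drawing no such inference. They only need to see whether ectoderm expands, and release at 20 minutes still animalizes most embryos. Visible expansion relative to your two controls answers that question, whether or not every dependent gene has gone off. Run the practical as planned, and let them conclude from the expansion that β-catenin restricts the ectoderm.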